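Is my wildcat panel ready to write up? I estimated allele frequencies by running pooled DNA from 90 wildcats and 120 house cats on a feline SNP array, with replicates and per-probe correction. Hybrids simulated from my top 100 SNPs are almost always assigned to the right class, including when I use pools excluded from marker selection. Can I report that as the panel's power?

Not yet. Pooling can make populations look too distinct, perhaps because uncommon alleles register as missing, and your excluded pools have the same weakness.

Run some of those cats individually and see how much lower panel Fst is against an identical comparator. That is the minimum reduction to aim for. In both groups, swap 0 for 0.025 and 1 for 0.975, then draw from Beta(kf, k(1 − f)) around each frequency f, keeping the first result closer to the other group. Use k = 200, or less if Fst stays too high. Rerun your assignments and describe the adjustment as a conservative heuristic.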